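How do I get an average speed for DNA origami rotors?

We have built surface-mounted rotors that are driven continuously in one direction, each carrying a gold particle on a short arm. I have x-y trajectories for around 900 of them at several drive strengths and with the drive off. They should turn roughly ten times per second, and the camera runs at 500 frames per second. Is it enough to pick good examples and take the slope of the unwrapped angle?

Compute the two-sided power spectrum of x + iy for every particle, and use it for finding rotors as well as timing them. Good-looking orbits may be a slow minority that still gives a believable response curve. Unwrapping the messy ones won't rescue the average, because jitter across the center makes you miss revolutions.

Discard doubles and tracks that swap particles. With F as power in the driven direction and R as its mirror, evaluate sum(F − R)/sum(F + R) from 0.5 Hz, which is 5% of your expected rate, to 250 Hz. For anything that stalls, keep the longest segment above a third of its highest speed. Fit a Gaussian to F − R, and its center is your speed.

Try minimum scores of 0.15 for the full trace and 0.2 for the segment, with at least 80% of the difference area in the Gaussian. Get stricter until almost nothing passes with the drive off, then average.

The slow bias isn't established for origami, so check whether your clean rings have lower spectral speeds than your other rotors.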